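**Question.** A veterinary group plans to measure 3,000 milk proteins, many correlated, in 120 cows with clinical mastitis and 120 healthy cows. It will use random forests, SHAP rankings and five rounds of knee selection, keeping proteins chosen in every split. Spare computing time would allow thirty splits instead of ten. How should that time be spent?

**Model answer.** Under a unanimity rule, every added replicate is another chance of elimination. A stable ranking gives a list that reaches a plateau, whereas an erratic one keeps losing members as substitutes swap places.

Twenty extra splits could thus erase useful proteins, and the group might decide that mastitis has no dependable markers despite accurate classification.

The time should first go on testing the metric, which can govern whether any list remains. Averaged Gini can outdo SHAP in reproducibility for microbiome annotations, although results differ between laboratories and milk proteins need their own check. On the original ten splits, average normalized Gini over 20 forests each and compare selection frequencies against SHAP. Then add splits to see which list stabilizes. Because clinical mastitis is probably easy to classify, late pruning may drop informative proteins with AUC intact, so consult earlier rounds if few remain.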